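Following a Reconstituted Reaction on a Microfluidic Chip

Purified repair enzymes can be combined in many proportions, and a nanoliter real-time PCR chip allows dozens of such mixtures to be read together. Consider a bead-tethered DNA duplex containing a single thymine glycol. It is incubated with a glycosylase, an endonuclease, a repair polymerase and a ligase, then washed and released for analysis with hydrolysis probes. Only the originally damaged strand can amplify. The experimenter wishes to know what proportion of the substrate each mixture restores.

Whatever the reaction volume, the measurement depends on how poorly the damaged strand is copied. Primers flanking the site give a disappointing baseline, because thymine glycol stops polymerase only part of the time.

The better design lays one primer over the damage. Its next-to-last base is an A opposite thymine glycol, and its 3′ base pairs with the lesion's 5′ neighbor, a position called +1. Although this might seem to carry the enzyme over the obstacle, it holds damaged DNA back by some five to six cycles. Distortion of the terminal pair is a possible, untested explanation.

The chip must be loaded with non-proofreading Taq, since proofreading reduces the separation to around one cycle. The best endpoint may vary with sequence, so compare −1, 0, +1 and +2 on pure damaged and intact substrates. Choose the widest separation that leaves intact DNA amplifying efficiently.

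For quantification, subtract the Ct of a lesion-free amplicon on the same molecule from the test Ct. Subtracting the intact control's corresponding difference gives ΔΔCt. With near-perfect doubling, f = 2^(−ΔΔCt), and the restored proportion is (f − b)/(1 − b), where b is f for untreated damaged substrate.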